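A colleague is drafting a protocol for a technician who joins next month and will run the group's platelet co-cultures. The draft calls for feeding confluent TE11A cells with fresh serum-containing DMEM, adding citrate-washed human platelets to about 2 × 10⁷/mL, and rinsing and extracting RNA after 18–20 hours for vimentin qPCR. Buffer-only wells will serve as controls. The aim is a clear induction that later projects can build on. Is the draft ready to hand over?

The density and timing are right, but one step should be added. As drafted, the protocol will induce vimentin, yet the technician will routinely get less than these cells can give. In this system, 2 mM EGTA increases the platelet-driven rise in vimentin mRNA and does not itself alter baseline EMT gene expression.

After the medium change, insert: "Add EGTA to 2 mM in all wells, including controls. Add platelets at once, and leave the EGTA in until harvest. Never add extra, because more than 3 mM nearly eliminates the induction." Note beside it that the dose roughly equals the 1.8 mM calcium in DMEM.

A newcomer is bound to ask why this works. Calcium in the medium may let platelets activate before they reach the cells, or EGTA may loosen cell junctions and give platelets better access. Both are only possibilities, and why an excess blocks the response is unknown. The explanation would matter in a study of junctions or adhesion, but this qPCR protocol does not depend on it. Add the step and hand it over.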